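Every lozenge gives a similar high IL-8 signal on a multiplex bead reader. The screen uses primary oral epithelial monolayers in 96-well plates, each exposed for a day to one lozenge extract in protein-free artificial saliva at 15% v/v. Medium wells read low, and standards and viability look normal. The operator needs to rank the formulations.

Suspect the saliva. Even without protein, 5–20% can lift monolayer IL-8 as much as about 15-fold while sparing viability, whichever reader you use. Test saliva alone from 1 to 20% and divide each analyte by its medium value. Keep the highest percentage within a preset limit based on control scatter, then rescreen against matching blanks. Select recipe, percentage and model together, because cytokines respond differently in each combination. If nothing passes, extract in medium or pilot 3D tissue, where IL-8 seems steadier. The magnitude is poorly established, so rely on your own blanks.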